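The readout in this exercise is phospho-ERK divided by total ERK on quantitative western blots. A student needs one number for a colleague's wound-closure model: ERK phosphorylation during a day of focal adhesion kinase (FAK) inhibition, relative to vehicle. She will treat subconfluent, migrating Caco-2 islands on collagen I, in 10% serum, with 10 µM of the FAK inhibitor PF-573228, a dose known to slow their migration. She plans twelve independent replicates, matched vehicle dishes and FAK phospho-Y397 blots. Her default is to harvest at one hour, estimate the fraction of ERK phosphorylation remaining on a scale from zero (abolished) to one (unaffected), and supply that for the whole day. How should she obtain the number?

Phospho-ERK divided by total ERK registers the balance of kinase and phosphatase activity at the moment of lysis, summed over all inputs. The model needs that quantity, relative to vehicle, across 24 hours.

Matched vehicle dishes account for solvent and culture drift, twelve replicates address blot noise, and phospho-Y397 shows whether FAK was inhibited. None of these establishes the direction or duration of the ERK response.

A scale from zero to one assumes that ERK phosphorylation can only fall. FAK does link collagen adhesion to ERK, but 10% serum also drives ERK through growth factor receptors. Disturbed adhesion, relief of negative feedback or off-target effects at 10 µM could leave phosphorylation above vehicle, although findings differ between systems, with some showing a fall or no change. Slower migration does not exclude this, because FAK inhibition can impede adhesion turnover without lowering ERK activity. The ratio may therefore exceed one, and capping it would record activation as no effect.

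The one-hour harvest also assumes a steady response. ERK feedback operates over minutes to hours, while island spreading and cell contacts change throughout the day. An early ratio of 0.5 could precede sustained suppression, recovery or overshoot, each giving a different daily value. Further replication at one hour cannot distinguish them, so the dishes are better spread over time.

She should run, for example, four independent experiments with harvests at 1, 3, 6, 12 and 24 hours, each with matched vehicle and the planned phospho-Y397 blot. For each experiment, she should divide treated phospho-ERK/total ERK by the vehicle value, set time zero to one, and divide the trapezoidal area under that curve by 24 hours. The number to supply is the mean of these time-averaged ratios, with its confidence interval and no ceiling at one.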